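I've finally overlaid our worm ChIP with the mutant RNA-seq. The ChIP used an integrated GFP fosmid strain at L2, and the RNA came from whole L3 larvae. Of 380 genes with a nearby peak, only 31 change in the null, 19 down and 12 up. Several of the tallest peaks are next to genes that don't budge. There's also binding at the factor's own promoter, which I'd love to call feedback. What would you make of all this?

This looks like a normal result. Having 8% of bound genes respond is within the usual range for a transcription factor, and the 31 are your candidate direct targets. The split of 19 down and 12 up is too even to label the factor an activator or repressor.

You are probably missing some targets because whole larvae dilute changes in a few cells, particularly for genes also expressed elsewhere. The stage difference matters too, since an L2 effect may have faded by L3, and other sites will be redundant or simply inactive. Peak height is a poor guide to function, and the tallest worm peaks are often HOT regions, which appear in ChIPs of many unrelated factors.

I'd flag those using modENCODE or modERN data, then test whether bound genes change more often than unbound genes of similar expression. Compare the full fold-change distributions as well, and repeat with just the genes expressed in your factor's cells, using the L2 single-cell atlas. Check that mutant and control were at the same developmental age, because thousands of larval genes oscillate with the moult and a small delay can mimic regulation.

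Feedback is plausible, but check that peak first. Reads from the extra fosmid copies map to the native locus and can give false peaks over your gene and its neighbours, even with input and untagged controls. Set aside peaks across the fosmid's whole interval, including for the overlap test. Restore the promoter peak only with independent support, such as a strong motif that is rare in the interval, at a distinct summit above input from the same strain.

If it passes, I'd write "binds its own promoter, consistent with autoregulation", and otherwise leave it unresolved. Then compare a transcriptional reporter in wild type and null, and mutate the binding site, ideally at the endogenous locus. A site mutation that changes expression only when the factor is present would justify the claim. The factor's own RNA level in the null won't settle it, since the lesion may itself remove or destabilise the transcript.

The most useful next experiment is qPCR on about ten of the best candidates in three or four tightly staged L2 replicates. If the effects are small and the factor is confined to a few cells, use smFISH or sorted cells instead.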